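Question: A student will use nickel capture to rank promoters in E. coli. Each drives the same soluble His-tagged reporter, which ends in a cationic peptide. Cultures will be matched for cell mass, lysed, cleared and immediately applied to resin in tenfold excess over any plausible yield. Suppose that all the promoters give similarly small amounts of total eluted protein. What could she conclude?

Model answer: Saturation would be the usual suspect, but the excess resin excludes it.

The weakness is that quantity is inferred from binding, which registers only sites within reach. Thus DNA breaks in mouse eggs recovering without microtubules can persist while their stain fades, probably because the labelling enzyme cannot get at them.

Here the His tag may be inaccessible. Whatever the mechanism, cationic fusions often escape nickel, leaving mainly contaminants in the eluate. Strong and weak promoters could both look weak, so she cannot yet rank them.

She should incubate portions of each unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and elute with 0.2% sarkosyl present, which can greatly improve capture and purity. She should then calculate yield as eluted protein multiplied by fractional purity, and rank promoters only once blots show little reporter in the flow-through and wash.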